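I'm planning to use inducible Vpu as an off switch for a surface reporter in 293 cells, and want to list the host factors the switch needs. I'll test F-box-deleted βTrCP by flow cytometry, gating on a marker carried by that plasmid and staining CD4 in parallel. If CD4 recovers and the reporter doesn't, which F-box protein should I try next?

Poor transfection is the first thing most people would suspect, but your gate excludes untransfected cells. Look instead at the step where a candidate gets dropped because a blocker did nothing. Blocking one output of an enzyme doesn't guarantee blocking the rest. CD4 recovery therefore can't certify the test for your reporter, and your list could omit an essential factor.

Stay with βTrCP for now. Its dominant negative can leave a dependent target suppressed throughout a dose series while rescuing a control, for reasons still unsettled.

Try MLN4924 and dominant-negative Cullin1, since rescue by both implicates an SCF ligase. Then make a sequence-verified βTrCP1/βTrCP2 double knockout and separate add-backs, giving priority to βTrCP2, which Vpu mainly uses. Compare wild-type Vpu with its ligase-binding serine mutant throughout, remembering that the mutant can also lose AP-1/AP-2 binding and so remain weaker in the knockout. Move to other F-box proteins if the switch still works in knockout cells where CD4 is rescued.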